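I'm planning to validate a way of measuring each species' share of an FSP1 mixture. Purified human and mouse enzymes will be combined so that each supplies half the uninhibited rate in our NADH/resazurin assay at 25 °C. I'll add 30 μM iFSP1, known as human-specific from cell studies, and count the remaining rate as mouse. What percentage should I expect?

Unequal specific activities would be the usual worry, but mixing by rate has dealt with that. Look instead at the subtraction, which assumes that a drug selective in cells removes one purified component and leaves the other whole. Such selectivity can have a limited range outside the cell, and beyond that range some of the second component is counted as the first.

Here the missing activity would be credited to human FSP1, so you would underestimate the mouse share. Expect about 16% remaining, well short of 50%.

That is because iFSP1 inhibits purified mouse FSP1 in this assay, with an IC50 near 13 μM, compared with 0.33 μM for human. Why it does so is unresolved. By calculation, 30 μM leaves 30% of the mouse rate and 1% of the human rate.

Work near 2 μM, where roughly 86% and 14% should remain, and correct for both. The mouse share is then (fraction remaining − 0.14)/0.72. Those coefficients rest on one laboratory's values, so first titrate each enzyme alone over 0.01–100 μM, solubility permitting, at your exact substrate concentrations, and substitute your own.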